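Dear colleague,

Living systems erase their own history, so finding nothing at the end seldom proves that nothing happened.

Consider gels containing bone precursor cells, mineralised in culture and placed under mouse skin. Without a bone-inducing protein, their mineral can disappear within weeks, possibly because retained growth factors support it only briefly. A late scan gives no hint of it.

Or consider worm embryos, where a DNA-unwinding enzyme must first assemble and then switch on. Enzyme that never switches on can be lost from chromosomes before mitosis, perhaps being less stable. Inspect only then, and you blame assembly. Both observers arrive after the evidence has left.

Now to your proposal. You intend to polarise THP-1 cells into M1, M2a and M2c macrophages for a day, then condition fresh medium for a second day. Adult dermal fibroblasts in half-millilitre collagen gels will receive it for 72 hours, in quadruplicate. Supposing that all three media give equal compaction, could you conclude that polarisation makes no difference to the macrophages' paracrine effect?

Your second-day medium is the late scan, and the lost mineral is the M1 release of TNF-α, IL-1β and IL-18. These come early and go out with the polarising medium. Equal compaction would therefore describe only the leftovers, and you might dismiss a real effect.

The embryologist can just look earlier, but your early sample contains LPS/IFN-γ, which alters compaction unaided. Please measure the secreted factors in 0–24 hour medium from three batches, and assemble recombinant cocktails at the mean concentrations, without polarising agents. Match serum, favouring 2.5%, and include agents-only gels. When cocktail plus agents behaves like the original early medium, you can compare the cocktails alone, limiting your conclusion to the factors they contain.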